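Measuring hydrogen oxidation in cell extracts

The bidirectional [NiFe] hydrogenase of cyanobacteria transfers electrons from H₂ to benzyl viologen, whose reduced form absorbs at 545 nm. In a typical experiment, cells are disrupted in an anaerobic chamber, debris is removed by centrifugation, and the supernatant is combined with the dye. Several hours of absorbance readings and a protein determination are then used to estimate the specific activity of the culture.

The supernatant in this procedure still contains the cell's small molecules and has received no protective thiol. Such material may cease net dye reduction in about half an hour, even with air excluded. Desalting and then adding thiol can extend the reaction to hours and raise its maximum about twofold.

Working anoxically, wash a 5 mL desalting column with 25 mL of buffer (50 mM phosphate, pH 6.8, 10% glycerol). Apply 0.5 mL of supernatant and recover the protein in about 2.5 mL. Determine its concentration, then bring it to 0.5 mg/mL with fresh reduced glutathione at 2.5 mM. Combine one part with ten parts of H₂-equilibrated buffer at 30°C, with benzyl viologen at 1 mM final. Record for about 200 minutes, and quote rates for the first and fastest half hours and for 120–150 minutes.

Inhibitor removal and reductive reactivation are likely but unproven explanations, and the evidence covers few conditions. Each new system therefore warrants a comparison of raw, desalted, and desalted, thiol-supplemented extract.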